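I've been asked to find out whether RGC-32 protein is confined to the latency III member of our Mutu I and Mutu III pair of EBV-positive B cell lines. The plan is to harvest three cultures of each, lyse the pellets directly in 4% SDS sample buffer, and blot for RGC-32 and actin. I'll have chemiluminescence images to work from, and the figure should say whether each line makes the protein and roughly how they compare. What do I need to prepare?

The sample buffer matters most. In these cells, ordinary 4% SDS buffer can leave a lane blank even though RGC-32 is present. Adding 300 mM NaCl brings up a faint band in latency I cells and a stronger one in latency III cells. Without it, I could end up writing that Mutu I makes no RGC-32 when it makes a little, which is the very distinction I've been asked to draw. So the salt goes in from the first harvest.

First, I'll make up 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue, 5% β-mercaptoethanol and 300 mM NaCl. One batch should cover all six cultures. Mutu III has to get the same buffer, because its signal also rises with salt and mixing recipes would distort the comparison.

Next, I'll count the cells, wash equal numbers in PBS and drain the pellets well. Each gets the same volume of buffer, the same sonication to shear the DNA and the same heating.

Then I'll run equal cell equivalents on one gel, transfer, and probe for both proteins. Mutu III doubles as my positive control. Actin will tell me whether I loaded evenly, but it can't tell me that I recovered all the RGC-32, and complete recovery hasn't been shown even with salt. I'll therefore describe relative signal.

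I'll take several exposures, since I expect Mutu I to be weak despite plenty of mRNA, and compare the lines only on unsaturated ones. A faint band could be a cross-reacting protein, so I'll also prepare RGC-32 knockdown and control Mutu I cells in the same buffer.

If knockdown reduces the band, the figure will say that both lines express RGC-32, with much less in Mutu I. If the band survives an effective knockdown, I'll discount it and report RGC-32 as undetectable in Mutu I under these conditions.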